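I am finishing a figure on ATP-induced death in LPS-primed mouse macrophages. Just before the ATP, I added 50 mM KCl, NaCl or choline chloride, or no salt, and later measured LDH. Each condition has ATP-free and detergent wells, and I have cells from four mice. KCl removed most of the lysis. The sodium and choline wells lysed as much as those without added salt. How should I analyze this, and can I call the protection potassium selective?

Yes, and the ordinary comparison at one dose will do. That design misleads when the control salts also protect, as they can against amoebae. Several salts then approach complete protection, and full titrations are needed to tell their potencies apart. Your sodium and choline wells match the no-addition wells, so there is no shared protection to obscure the potassium effect.

For each salt, calculate percent lysis as 100 × (ATP signal − ATP-free signal)/(detergent signal − ATP-free signal), using wells with that same salt. Average the technical replicates within each mouse. Compare the conditions by repeated-measures ANOVA, with corrected contrasts between KCl and each control. Plot all four mice and give the differences with confidence intervals. Keep the no-addition group in the figure so readers can see how the controls behaved.

You can report that 50 mM added KCl protected while equimolar sodium and choline salts did not. This is consistent with a requirement for potassium efflux. Showing that cellular potassium falls before lysis would strengthen that interpretation.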